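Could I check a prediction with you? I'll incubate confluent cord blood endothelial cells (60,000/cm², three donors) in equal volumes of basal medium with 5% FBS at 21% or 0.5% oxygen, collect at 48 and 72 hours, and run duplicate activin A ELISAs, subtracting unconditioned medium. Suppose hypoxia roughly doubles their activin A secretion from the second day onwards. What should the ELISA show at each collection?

Let's start with what the ELISA measures, which is everything that has accumulated since the medium went on. We'll assume separate wells for each collection, no medium change and little activin loss. If cells at 21% oxygen secrete one unit a day, we have two units at 48 hours and three at 72. The hypoxic cells make one unit on the first day and two on each day after, giving three and five.

Now suppose we got a misleading ratio despite good duplicates, standards and medium blanks. None of those sees how many cells were secreting, so could hypoxia have killed cells or held back their growth? To erase the difference, we would need about half as many productive cells from the second day on. But confluent monolayers have little room to grow, and endothelial cells make most of their ATP by glycolysis, so they generally tolerate 0.5% oxygen in serum. A shortfall of roughly 10 to 20% is more plausible, and would trim our 72-hour ratio to about 1.4 to 1.5 without hiding it. Counting viable cells at collection would let us correct for that.

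The blank also can't see activin being taken up or degraded by the cells. If both cultures remove a similar fraction, though, we lower both concentrations and give more weight to recent secretion. That nudges the ratio towards two and leaves our conclusion intact.

So we should see more activin A in the hypoxic medium at both collections: after blank subtraction, roughly 1.5 times the same donor's control at 48 hours and 1.7 times at 72 hours. The absolute gap should about double between collections. Both ratios fall short of two because the medium still holds the first day's equal output.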